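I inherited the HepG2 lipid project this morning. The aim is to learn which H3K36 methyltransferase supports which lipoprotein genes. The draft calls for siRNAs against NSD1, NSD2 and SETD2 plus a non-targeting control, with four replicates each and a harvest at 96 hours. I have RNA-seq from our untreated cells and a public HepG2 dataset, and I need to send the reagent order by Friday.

I should hold back the NSD1 libraries until I have seen that our cells make the enzyme. Its transcript is nearly absent in HepG2, around 1% of TBP or lower. Any lipoprotein genes that moved in that arm would probably reflect off-target silencing or noise, and I would be calling them NSD1 targets.

Today I will convert all three targets and TBP to parts per million in both datasets, dividing each value by the protein-coding total and multiplying by 1,000,000. Anything under 1 is suspect.

Next I will run RT-qPCR and westerns on our stock beside an expressing line. I want raw Ct values and wells without reverse transcriptase, because percentage knockdown is meaningless near background.

If only NSD2 and SETD2 pass, the four spare libraries go to their double knockdown, with total siRNA matched throughout.

There are published NSD1 knockout phenotypes in HepG2, and the discrepancy is unresolved. They cannot tell me what is in our flasks. A correctly sized band that vanishes on knockdown would persuade me to keep the arm.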